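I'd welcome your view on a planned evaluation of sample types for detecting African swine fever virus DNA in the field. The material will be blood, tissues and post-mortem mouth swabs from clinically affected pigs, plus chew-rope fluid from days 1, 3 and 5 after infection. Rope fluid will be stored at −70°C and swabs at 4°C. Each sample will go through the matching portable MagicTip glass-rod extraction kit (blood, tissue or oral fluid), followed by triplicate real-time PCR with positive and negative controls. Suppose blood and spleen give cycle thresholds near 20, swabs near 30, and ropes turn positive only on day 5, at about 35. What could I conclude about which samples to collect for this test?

Glass-rod extraction binds DNA from a lysed sample and carries it through washing into an eluate, so each cycle threshold reflects both the virus present and how well that kit recovers its DNA. At good PCR efficiency, your swabs would be delivering roughly a thousand times less target than blood or spleen, and the day 5 ropes roughly thirty thousand times less.

Could poor recovery from oral fluid be responsible? It might contribute, but even a tenfold loss would explain only about 3.3 cycles of a 10 to 15 cycle gap. The ranking also fits a virus that replicates in monocytes and macrophages, reaching very high levels in blood and spleen, with much less shed into the mouth. Moreover, you are choosing samples for this test, and the kit is part of the test, so any extraction loss would apply in the field too and leaves the choice unchanged.

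Collect blood from sick live pigs, and spleen or blood from dead ones. Both give a wide margin above the detection limit. Mouth swabs are a useful fallback when opening a carcass is impractical, although they have less margin, so a negative swab from a suspicious case should be followed up with blood or spleen. Ropes could supplement pen-level monitoring, but with nothing detected on days 1 and 3 and only a weak signal on day 5, a negative rope cannot rule out early infection.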